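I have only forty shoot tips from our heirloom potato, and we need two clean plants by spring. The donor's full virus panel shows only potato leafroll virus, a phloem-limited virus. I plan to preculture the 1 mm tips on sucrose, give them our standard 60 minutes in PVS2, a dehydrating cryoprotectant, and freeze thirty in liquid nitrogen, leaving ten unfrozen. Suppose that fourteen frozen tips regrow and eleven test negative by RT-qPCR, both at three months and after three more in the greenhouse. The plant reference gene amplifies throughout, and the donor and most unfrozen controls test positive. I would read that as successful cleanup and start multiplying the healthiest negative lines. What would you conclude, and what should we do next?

The decision turns on whether eleven negative plants are free of virus or merely carry too little to detect. Freezing tends to kill the larger, vacuolated cells of a shoot tip, including differentiated phloem, while sparing the small meristem cells. A phloem-limited virus is therefore a favourable target, and eleven clean plants among fourteen survivors is plausible.

The strongest alternative is a small surviving infection that lags behind regrowth. This could explain negatives in tiny plantlets, but these plants remain negative at six months, including three in the greenhouse with plenty of new phloem. Even at an illustrative doubling time of one week, the greenhouse period alone would allow an increase of about eight thousandfold. Lingering infection in an individual line remains a small risk, but it is a poor explanation for eleven lines testing negative twice by RT-qPCR.

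Assay failure does not fit either. The reference gene shows that amplifiable material was recovered, and the positive donor shows that the assay detects this isolate. Positive unfrozen controls show that infection remains detectable in plants regrown from tips. A second virus able to persist nearer the meristem would matter, but the donor's full panel found none.

Excision or PVS2 exposure might account for some of the cleanup, as any negative controls would suggest. That affects how much credit freezing deserves, without making any plant less clean. Toxicity from the hour in PVS2 is likewise answered by the supposed regrowth of fourteen tips out of thirty. Eleven usable lines are more than five times the requirement, so spending scarce tips on optimisation would gain nothing.

On these results, successful cleanup is the right conclusion, with high confidence. Multiplication of the healthiest twice-negative lines should begin, with the plants kept under aphid-proof cover away from the donor and other positives, since aphids transmit leafroll and cured plants remain susceptible. Two clean plants by spring should be comfortably within reach.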